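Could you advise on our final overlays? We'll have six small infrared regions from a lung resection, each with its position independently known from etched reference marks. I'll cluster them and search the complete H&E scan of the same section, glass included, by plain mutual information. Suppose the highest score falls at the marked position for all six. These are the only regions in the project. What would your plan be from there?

I would use those placements. When a small clustered infrared image is sought across a whole slide, plain mutual information does tend to peak in large background areas, and restricted mutual information, which softly penalizes tissue paired with background, is a workable response. In your case, though, the glass is already part of the search, and every region you need still peaks at its independently known position. That leaves nothing to correct. Keep plain mutual information, export the six transformations, and make your overlays.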